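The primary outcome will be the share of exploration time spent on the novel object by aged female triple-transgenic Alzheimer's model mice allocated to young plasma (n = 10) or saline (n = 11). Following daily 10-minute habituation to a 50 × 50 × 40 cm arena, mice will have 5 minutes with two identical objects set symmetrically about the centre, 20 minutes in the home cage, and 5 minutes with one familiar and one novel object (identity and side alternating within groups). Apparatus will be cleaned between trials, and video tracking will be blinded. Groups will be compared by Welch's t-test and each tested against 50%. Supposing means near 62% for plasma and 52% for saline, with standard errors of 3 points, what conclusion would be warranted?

Your comparison with 50% assumes that a mouse with no memory would divide its time equally, so I'd first ask whether position could break that. Mice can favour one side because of lighting or room cues, even in a symmetrical arena. However, you alternate the novel side within each group, so that preference helps in half the animals and hinders in the rest. It cancels in expectation with ten mice, and with eleven only one is unpaired. Even a strong 15-point side bias would shift the saline mean by only about 1.4 points, well short of your 10-point gap. The same reasoning covers one object being more attractive, provided identity and side are crossed so that all four combinations occur.

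The groups might also differ in how much they explore. Using a share of exploration time removes general activity from the test score, although mice that barely inspect the objects during familiarisation have less to remember. That would need a substantial group difference, and nothing you describe suggests one. Your videos will let you report those times alongside the result.

On your numbers, the standard error of the difference is about 4.2 points, giving a Welch's t of about 2.4 on roughly 19 degrees of freedom, p ≈ 0.03, and a 95% confidence interval of roughly 1 to 19 points. The plasma group is above chance (t = 4, p ≈ 0.003), while the saline group is not distinguishable from it (t ≈ 0.7, p ≈ 0.5).

You would be warranted in concluding that young plasma improved novel object recognition at a 20-minute delay in these aged female mice, with the direct group comparison carrying that claim. The size of the benefit is imprecise, and the saline result means no detectable preference, which falls short of proving no memory.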